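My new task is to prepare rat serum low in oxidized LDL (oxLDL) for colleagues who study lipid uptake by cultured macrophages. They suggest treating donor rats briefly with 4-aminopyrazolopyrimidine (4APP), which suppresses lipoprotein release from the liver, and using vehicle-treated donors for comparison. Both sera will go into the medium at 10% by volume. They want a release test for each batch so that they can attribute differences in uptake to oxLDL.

Most people would release a batch once its cholesterol had dropped. But my donors will keep oxidizing LDL until they are bled. Relative oxLDL is approximately relative LDL multiplied by relative oxidation per unit, so halving one achieves nothing if the other doubles. That can happen in mice given 4APP. The evidence is slight, and I must measure whether rats do the same.

The cells receive serum by volume, so my specification has to be oxLDL per mL. I'll protect test aliquots promptly with EDTA and antioxidants, then blot equal volumes with the oxidized phospholipid antibody E06 and an antibody recognizing rat apoB. Native and oxidized LDL will serve as standards. Paired, immediately protected plasma will reveal oxidation introduced during clotting.

A batch passes only if its E06 signal falls below vehicle by more than assay and donor variation allow. I'll list cholesterol and E06/apoB as supporting information. If batches fail, we need to suppress oxidation in the donors too. My colleagues should also check that oxLDL restores uptake while native LDL at equal apoB does not.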